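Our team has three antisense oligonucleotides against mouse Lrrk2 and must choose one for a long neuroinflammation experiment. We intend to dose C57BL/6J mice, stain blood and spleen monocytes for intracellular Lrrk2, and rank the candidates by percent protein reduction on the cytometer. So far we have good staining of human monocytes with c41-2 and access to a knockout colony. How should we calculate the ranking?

A stained cell's fluorescence is the sum of antibody bound to its target, antibody stuck elsewhere and autofluorescence. Knockdown lowers only the first term, which may be tiny in ordinary mice, because their cultured macrophages contain about 20 percent as much LRRK2 as human ones. If untreated monocytes already overlap the knockout, you will be ranking noise, and switching clones is unlikely to help.

Dose BAC transgenics expressing extra wild-type mouse Lrrk2 under its own promoter (JAX 012466). Their roughly human levels give you a signal that can visibly fall. First titrate c41-2 on transgenic and knockout spleens, gating live CD45-positive, CD11b-positive cells. Include a few nontransgenic littermates to check native detection, since this approach has had little validation.

Process knockouts with every batch. Using median fluorescence from the same population and tissue, calculate percent reduction as 100 × (control transgenic − treated transgenic) / (control transgenic − knockout).

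This ranks knockdown of overexpressed protein. Confirm the winner at native levels by immunoblotting cells sorted from treated wild-type mice.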